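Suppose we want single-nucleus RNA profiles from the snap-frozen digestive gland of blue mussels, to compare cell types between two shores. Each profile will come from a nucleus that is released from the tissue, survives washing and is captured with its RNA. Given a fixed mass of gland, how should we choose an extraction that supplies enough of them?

Intact yield equals nuclei present, times the fraction released, times the fraction surviving. Detergent helps only if improved release outweighs any damage. Assume, without proof, that thawing already releases most nuclei; detergent then offers little. That fits frozen whiteleg shrimp hepatopancreas, where detergent-free nuclei look intact and bench experience finds Tween-20 preparations unusable, though enzymes or handling could explain this. Mussels need checking. Split spare tissue from three animals, mince and pipette cold for two minutes with and without 0.03% Tween-20, and strain twice. Choose detergent only if intact nuclei per milligram are at least equal. Counts ignore RNA quality, so keep spares and sequence a pilot before committing.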